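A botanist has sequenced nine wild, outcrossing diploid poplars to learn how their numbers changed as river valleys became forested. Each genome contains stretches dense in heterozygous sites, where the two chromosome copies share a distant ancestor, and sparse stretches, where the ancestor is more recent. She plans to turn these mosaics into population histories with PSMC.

Two copies coalesce at rate 1/(2Ne) per generation, so effective size, Ne, is inferred from coalescences within each interval. Few are recent. Merging recent intervals pools those events but forces one size onto a changing history, while splitting leaves fewer events per estimate. Plausibly for these reasons, either choice can produce a false peak, depending on the genome.

It follows that no single setting can be assumed safe. Fit `4+25*2+4+6`, then replace the leading `4` with `2+2` and with `1+1+1+1`. Retain, tree by tree, the fit in which isolated recent intervals stand least above their neighbors.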